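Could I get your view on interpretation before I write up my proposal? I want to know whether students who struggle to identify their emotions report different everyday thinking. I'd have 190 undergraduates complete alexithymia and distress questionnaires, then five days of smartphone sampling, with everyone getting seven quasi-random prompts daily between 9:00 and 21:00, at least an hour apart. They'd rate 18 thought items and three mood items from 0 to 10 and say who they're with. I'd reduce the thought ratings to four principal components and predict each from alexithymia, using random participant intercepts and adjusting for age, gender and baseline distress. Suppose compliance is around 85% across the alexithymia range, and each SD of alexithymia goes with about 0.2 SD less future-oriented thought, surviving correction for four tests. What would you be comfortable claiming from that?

If I imagine this conclusion proving wrong despite good compliance and sensible adjustment, where would I look? I'd start with timing, since thought and mood can change over the day and overall compliance wouldn't show who answered when. But alexithymia is measured once, and everyone gets the same quasi-random schedule, so daily rhythms mostly add noise. To create your effect, high scorers would have to miss particularly future-focused moments. With only 15% of prompts missing, even a generous half-SD difference between missed and answered moments would shift someone's mean by roughly 0.075 SD, and that bias would also have to track alexithymia. I can't plausibly get 0.2 SD per SD from that.

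Further back is the rating itself, which none of those checks can see inside. Could students who struggle to identify feelings simply notice or endorse less of their thinking? That would matter if all the items fell together and your component mostly reflected general endorsement. It seems a less likely explanation for a distinct future-oriented component, since recognising that I'm thinking about tomorrow takes little emotional insight. The loadings and the other three coefficients will help show this. Your question also concerns what students report, so a difference in awareness would affect the explanation while leaving the finding intact.

I'd therefore be comfortable writing: "Undergraduates higher in alexithymia reported modestly less future-oriented thought in daily life, about 0.2 SD per SD of alexithymia, after adjustment for age, gender and baseline distress and correction for four tests." I'd give the confidence interval and specify that this is a between-person association across five days of daytime and evening sampling. If the predictor is the total score, I'd call it alexithymia, reserving "difficulty identifying feelings" for that subscale. It wouldn't establish causation or an impaired ability to plan, but your design supports the claim as worded.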